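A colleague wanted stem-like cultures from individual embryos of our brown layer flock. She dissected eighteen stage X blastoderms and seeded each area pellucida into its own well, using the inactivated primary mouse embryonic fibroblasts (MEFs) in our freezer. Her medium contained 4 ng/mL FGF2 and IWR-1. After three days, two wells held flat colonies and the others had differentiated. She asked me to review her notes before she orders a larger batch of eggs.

Plating on primary MEFs is standard mammalian practice, but most chicken blastoderm cells differentiate on them in this medium. More eggs would still yield roughly one culture in ten. She should switch to mitomycin-inactivated STO mouse fibroblasts, on which most embryos should give colonies. She should also combine XAV-939 with IWR-1 and leave FGF2 at 4 ng/mL, although the second inhibitor will not rescue MEF cultures. The evidence comes from one breed, so she should try spare embryos first. Even successful cultures will last only several passages.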